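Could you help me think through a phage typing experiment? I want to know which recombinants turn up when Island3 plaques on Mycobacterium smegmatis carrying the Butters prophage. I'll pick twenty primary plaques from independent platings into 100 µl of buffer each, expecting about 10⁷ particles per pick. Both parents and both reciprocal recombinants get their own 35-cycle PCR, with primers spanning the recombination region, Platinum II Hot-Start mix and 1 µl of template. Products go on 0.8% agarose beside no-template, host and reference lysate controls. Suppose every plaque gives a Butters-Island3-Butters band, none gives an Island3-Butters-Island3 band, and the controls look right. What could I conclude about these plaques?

The first concern is that a mixed plaque could look pure because a minority phage goes undetected. A 1 µl portion of each pick holds about 10⁵ particles, so a type present at 1% supplies about 1,000 templates, and one at 0.1% supplies about 100. Both should be detectable in 35 cycles with a reasonably efficient assay. Each type also has its own reaction, so the dominant phage does not compete for amplification as it would with shared primers. Even allowing for poorer sensitivity with long products and crude template, only a small minority should be missed.

A second concern is that the pick contains Butters DNA from the lawn and may contain parental Island3. Incomplete PCR products could switch between homologous parental sequences and imitate a recombinant, which separate reference lysates would not reveal. However, switching should generally produce both reciprocal products. A clear band for just one, in all twenty plaques and with both assays working, fits real recombinants much better. The lawn does matter for the parental assay, since a Butters band could come from prophage alone.

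The supported conclusion is that all twenty plaques contain Butters-Island3-Butters recombinants, while Island3-Butters-Island3 is absent or below a detection limit of roughly 0.01–1% of particles. If the Island3 reaction is also negative, Butters-Island3-Butters is very likely the dominant phage. Independent platings show that this type is reproducibly recovered on the lysogen, consistent with its being selected there. They do not show that the reciprocal never forms, because it could arise and fail to propagate, and similar bands do not establish identical crossover points.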